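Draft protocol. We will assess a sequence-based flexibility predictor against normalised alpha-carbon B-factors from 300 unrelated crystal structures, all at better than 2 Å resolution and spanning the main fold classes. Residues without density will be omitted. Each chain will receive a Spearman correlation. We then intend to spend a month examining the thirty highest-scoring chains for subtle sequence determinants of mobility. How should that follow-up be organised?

Comments. The shortlist rests on raw agreement across a mixture of residue types. When a crude label already predicts an outcome, selecting the best agreement can select the cases where that label works best. Loops tend to have higher B-factors than regular structure, so your top thirty may simply have the clearest contrast between loops and core. The month could go on rediscovering that glycine and proline favour loops.

For NMR ensembles, recognising secondary structure can account for all of a predictor's apparent skill. How much it explains in these crystals is untested, so schedule the follow-up only after showing that the predictor beats such a rule.

1. Assign sequence-predicted helix, strand and coil the values 1, 2 and 3. Check the alternative orderings on training chains, since crystals may differ.
2. Score the rule and a structure-based simulator on the same residues, averaging tied ranks. Don't assume that the NMR upper reference of about 0.7 applies.
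3. Test the per-chain differences between predictor and rule with a Wilcoxon signed-rank test.
4. If the predictor wins, shortlist chains by their margin over the rule.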